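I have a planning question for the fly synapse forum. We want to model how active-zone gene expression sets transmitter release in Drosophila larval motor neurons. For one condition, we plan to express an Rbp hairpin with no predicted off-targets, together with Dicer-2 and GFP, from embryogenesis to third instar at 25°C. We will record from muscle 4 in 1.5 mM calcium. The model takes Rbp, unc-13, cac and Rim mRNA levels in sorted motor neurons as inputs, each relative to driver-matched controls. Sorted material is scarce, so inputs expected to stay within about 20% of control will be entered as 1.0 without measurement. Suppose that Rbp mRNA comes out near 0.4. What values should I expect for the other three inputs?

Does the hairpin give me any reason to expect the other transcripts to fall? It has no predicted off-targets, and flies lack the RNA-dependent polymerase that amplifies silencing, so direct knockdown is unlikely, even with extra Dicer-2. Rbp is also a scaffold, and its loss can displace partner proteins without altering their mRNAs. Both points suggest 1.0.

But do they exclude a response by the neuron? They don't. Rbp helps couple calcium channels to vesicles, and neurons can adjust gene expression when transmission is chronically impaired. Compensation might raise the other transcripts, while repression of a shared presynaptic program might lower all three.

Is there time for that? Embryogenesis to late third instar spans about five days, or 5 × 24 = 120 hours. Assuming a five-hour mRNA half-life, that allows 120/5 = 24 half-lives. A half-life four times longer still allows six, so any early change in transcription would be almost fully expressed.

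Could the knockdown be too mild to provoke one? Possibly, but 0.4 for mRNA doesn't tell me how much protein remains. Nor would nearly normal release in 1.5 mM calcium reassure me, since saturation or compensation could hide a defect.

Would a modest shift matter? If I assume, for illustration, that the model multiplies its inputs, three values of 0.7 give 0.7 × 0.7 × 0.7 ≈ 0.34. That roughly threefold effect would be wrongly assigned to Rbp. Even a single such shift exceeds your tolerance.

Does scarcity force the assumption? Probably not, because measuring Rbp already requires sorted cells and cDNA, and targeted preamplification can stretch that material to three more assays.

What would I enter, then? I would enter measured values for unc-13, cac and Rim, taken from the same cDNA as Rbp. They may prove close to 1.0, but I cannot predict them within 20% or confidently give a direction. I am confident that they don't qualify for your default.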